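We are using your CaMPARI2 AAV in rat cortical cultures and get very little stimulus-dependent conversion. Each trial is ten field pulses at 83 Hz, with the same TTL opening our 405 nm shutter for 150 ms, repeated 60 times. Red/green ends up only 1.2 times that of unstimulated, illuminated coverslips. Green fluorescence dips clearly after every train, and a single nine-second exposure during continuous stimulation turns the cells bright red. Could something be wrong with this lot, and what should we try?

The lot is very unlikely to be at fault, since the green dip shows calcium binding and the long exposure shows photoconversion. Most likely, your shutter closes too early. The train lasts about 120 ms and your exposure ends just 30 ms later, whereas CaMPARI2 can convert best around 500 to 750 ms after a brief burst, probably because the sensor is slow to reach its convertible state. Your 60 flashes also total nine seconds, nominally the same dose as your successful exposure.

I would work through the possibilities in this order:

1. Delay the light. For a single first attempt, I'd open the shutter 600 ms after train onset. That lag doesn't hold in every preparation, so keep 60 flashes of 150 ms and compare delays of 0, 250, 500, 750 and 1,000 ms. Recording the green dip at 20 frames per second or faster gives a rough guide, but choose the delay by red/green relative to controls. Once you have the best delay, try 500 ms exposures if the dip lasts that long.
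2. Check what the shutter delivers. Slow or incomplete opening could reduce a short flash while barely affecting a long one. Use a photodiode at the sample, or give the 60 flashes during continuous stimulation. Bright red cells would clear the shutter.
3. Increase the calcium signal if necessary. Ten pulses may occupy much less sensor than continuous stimulation does. Compare the depths of the two dips, and try 20 to 40 pulses if the train's is much shallower. If you must keep ten, consider the higher-affinity F391W variant, although it can raise background too.
4. Reduce spontaneous activity if your illuminated controls are clearly redder than unilluminated ones. Adding 10 µM CNQX and 50 µM APV to both groups suppresses network bursts while preserving directly evoked spikes.

Let green recover fully between trains, usually 10 to 20 seconds, and match the control light dose whenever you change the exposure. Subtract background in both channels before calculating red/green, because an offset in a weak red signal pulls the fold difference toward one.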